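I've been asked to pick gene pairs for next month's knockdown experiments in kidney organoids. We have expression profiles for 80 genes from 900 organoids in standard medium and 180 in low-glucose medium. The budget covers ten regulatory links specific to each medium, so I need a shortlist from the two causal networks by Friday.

My shortlist needs two differently built rankings. For standard-only links, I'll bootstrap both groups at full size, refit repeatedly, and take standard minus low-glucose edge frequency. Equalizing would curb weak shared links masquerading as specific, but usually sacrifices more real signal.

For low-glucose-only links, I'll keep that group's bootstrap frequencies and subtract frequencies from repeated draws of 180 standard organoids without replacement. That costs no low-glucose power and generally ties or improves AUROC. Since ten picks demand precision, I'll also check this second ranking against full-size bootstrapping on simulated networks.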